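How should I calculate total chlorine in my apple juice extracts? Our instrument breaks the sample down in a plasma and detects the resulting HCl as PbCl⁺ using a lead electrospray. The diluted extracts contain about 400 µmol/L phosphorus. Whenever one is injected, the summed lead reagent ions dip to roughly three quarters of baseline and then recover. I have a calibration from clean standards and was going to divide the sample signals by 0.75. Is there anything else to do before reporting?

Don't divide by 0.75, because that could put your results about a quarter too high. With lead and phosphorus, expect chlorine to lose only about a third as much signal as the reagent ions do.

Phosphoric acid from the plasma turns those ions into PbH₂PO₄⁺, which probably still reacts with HCl to give PbCl⁺. Lead favors chloride, as its aqueous formation constants suggest. An unselective metal such as barium lacks this tolerance.

Measure the correction directly. Inject a fixed chlorine concentration with increasing phosphate, bracketing your extracts. At each level, record S, the chlorine response relative to the clean standard, and f, the fraction of original reagent ions remaining. Scan widely for new lead ions too. Then divide each blank-subtracted sample signal by the matching S. The blank matters because the lead electrolyte can contain chloride.

You can interpolate with S ≈ f + α(1 − f), fitting α, the converted ions' relative reactivity, yourself. That formula is unvalidated, and the evidence comes from model compounds, so confirm spike recovery in your juice extracts.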